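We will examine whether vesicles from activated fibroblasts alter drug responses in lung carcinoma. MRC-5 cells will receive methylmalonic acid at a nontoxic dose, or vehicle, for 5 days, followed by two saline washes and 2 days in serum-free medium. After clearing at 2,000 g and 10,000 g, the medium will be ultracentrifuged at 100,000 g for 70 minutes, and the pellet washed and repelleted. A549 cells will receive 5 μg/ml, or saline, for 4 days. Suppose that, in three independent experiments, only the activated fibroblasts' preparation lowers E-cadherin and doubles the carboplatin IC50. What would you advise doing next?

Let's start with what else could be in our pellet. Cell debris could carry activity, but the dose is nontoxic, and the 2,000 g and 10,000 g spins remove dead cells and most large fragments. The vehicle fibroblasts undergo the same starvation and processing, yet their preparation is inactive. Debris would therefore need substantially more death in the activated cultures, which is unlikely and easily checked by measuring viability at collection and blotting the pellets for calnexin.

Could we be transferring methylmalonic acid itself? Two washes, a medium change and two pelleting steps should dilute this small, soluble molecule by many orders of magnitude, leaving far too little to act. Secreted proteins deserve slightly more thought, because activated fibroblasts release potent cytokines and matrix. Washing removes most free protein, although some can travel on vesicles or in aggregates.

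We can therefore take the result as good evidence that the activated fibroblasts' small-vesicle preparation lowers E-cadherin and reduces carboplatin sensitivity, and build on it. Next we should separate it by size exclusion or density gradient and test whether both activities follow the fractions containing particles, CD63, CD81 and TSG101. We should compare equal particle numbers and include vesicle-depleted medium. If the activity follows the vesicles, as I expect, we can confirm resistance by clonogenic survival, compare cargo between the two preparations, and block candidates such as IL-6/STAT3 and TGF-β signalling to see whether E-cadherin and carboplatin sensitivity return.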